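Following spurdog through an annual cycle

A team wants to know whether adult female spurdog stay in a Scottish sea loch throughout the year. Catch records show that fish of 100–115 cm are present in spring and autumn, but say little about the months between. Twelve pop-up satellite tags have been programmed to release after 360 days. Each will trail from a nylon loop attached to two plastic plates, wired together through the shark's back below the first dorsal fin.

Set the plates far enough forward that the front wire crosses the cartilage at the base of the first dorsal spine. The muscle further back looks convenient, but it is thin, and wires can creep out through it, shedding tags after about six to seven months. Cartilage gives a firmer anchor, which you will feel as added resistance to the needle. Avoid the hard spine and the vertebral column, confirming clearance first on a similarly sized carcass. Evidence for this placement is limited, so examine any recaptured shark for wire movement.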